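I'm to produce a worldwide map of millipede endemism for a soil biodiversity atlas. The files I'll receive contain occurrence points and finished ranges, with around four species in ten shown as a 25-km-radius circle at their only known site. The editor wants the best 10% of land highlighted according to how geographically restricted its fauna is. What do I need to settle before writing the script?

The weight matters most. My circles are about 1,960 km² each, so under plain 1/A one of them counts as much locally as about 50 species with ranges of 100,000 km². Maps with many such circles can become peppered with tiny hotspots, which is reason enough to look for that here.

I'll code the cell score as the sum of 1/(A + c), with 60,000 km² as my first candidate for c. It isn't established that this value suits millipedes, so I'll also run 0, 15,000 and 120,000 km². Each version gets an equal-area projection and a top-10% outline, with record density and known endemic areas laid over it.

If c = 0 gives few specks, I'll keep it. If people have searched thoroughly around the specks without finding those species, I'll add little or nothing. If the specks are lone collecting stops in blank territory, I'll raise c until they recede, stopping before familiar small centers disappear and the map drifts toward a species count. That version goes to the editor, with c stated in the legend.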